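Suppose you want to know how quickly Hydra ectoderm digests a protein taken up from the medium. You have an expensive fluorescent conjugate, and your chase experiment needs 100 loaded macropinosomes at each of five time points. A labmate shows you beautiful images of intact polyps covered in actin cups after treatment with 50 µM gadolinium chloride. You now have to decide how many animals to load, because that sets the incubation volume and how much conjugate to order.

Your digestion curve depends on vesicles that contain protein, so base the order on those. If untreated animals give you, say, five in the area you image, you need twenty animals per time point and a hundred in all. Budget the same hundred with gadolinium.

Why give no credit for all those cups? Think of a queue at a shop. It lengthens when more customers arrive, but also when the till jams. Likewise, cups can pile up because they linger or fail to close. Gadolinium markedly enriches cups in intact Hydra, yet a 20-minute dextran pulse reveals no detectable increase in filled macropinosomes. Assume a fourfold gain, and you could have about 25 vesicles per time point and no conjugate left.

We do not know whether closure fails or poor acidification hides the pH-sensitive dextran, and the evidence is too narrow to exclude a modest gain. So pilot with cheap pH-insensitive dextran, pulsing and washing both groups together across at least three independent preparations. Shrink the order only if filled vesicles increase.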